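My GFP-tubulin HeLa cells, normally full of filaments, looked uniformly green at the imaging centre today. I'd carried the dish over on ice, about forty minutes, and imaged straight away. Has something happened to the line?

Your line is almost certainly fine. Microtubules depolymerise in the cold, and forty minutes on ice is plenty to release the GFP-tubulin into the cytoplasm as an even green glow. They regrow on warming.

1. If you still have the dish, give it fresh medium at 37 °C and 30 to 60 minutes in the incubator. Asters should appear at the centrosomes within minutes, followed by the full network, which confirms the cause.
2. Next time, carry the cells in an insulated box with packs warmed to 37 °C. Seal the dish with Parafilm and use medium with 20 to 25 mM HEPES to hold the pH. Even room temperature is much better than ice.
3. Ask the centre to preheat the stage chamber and objective for about an hour, since a cool immersion lens chills the cells above it. Let the dish settle there for 20 to 30 minutes, with the Parafilm off if you're using CO2.

If filaments haven't returned after an hour of warmth, focus near the coverslip at the thin edge of a flat, moderately bright cell, where free tubulin masks them least. Then check a dish that stayed at home. If that looks normal, just take a fresh one over warm. I'd only thaw a new vial if the unchilled cells had lost their filaments too.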